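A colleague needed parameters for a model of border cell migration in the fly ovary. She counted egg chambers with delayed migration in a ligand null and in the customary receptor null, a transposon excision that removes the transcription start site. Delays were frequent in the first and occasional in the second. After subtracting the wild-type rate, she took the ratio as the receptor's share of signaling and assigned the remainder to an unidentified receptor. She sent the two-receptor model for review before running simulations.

Assigning the leftover phenotype to a second receptor is common, but it treats the first receptor as completely absent. This excision spares the reading frame, and transcription from another start could supply enough protein for most clusters to arrive on time. The model's second branch may simply represent the first receptor's remaining activity.

I recommend postponing the simulations until a verified protein null has been scored. Blot ovaries from the excision stock against wild type, with an antibody whose isoform coverage is known and a confirmed null if available. If absence remains uncertain, delete the coding region and check that the protein disappears. Then dissect that mutant, the excision stock, the ligand null and wild type in parallel. Record both the frequency and extent of delay, confirm with another border cell marker, and include a rescue.

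Should the new mutant equal the ligand null, these data give no reason for a second branch. Should it remain milder, test additional receptors in that background. No standard correction can replace this experiment, because evidence on how much residual protein conceals is limited and the amount may differ between genes and tissues.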